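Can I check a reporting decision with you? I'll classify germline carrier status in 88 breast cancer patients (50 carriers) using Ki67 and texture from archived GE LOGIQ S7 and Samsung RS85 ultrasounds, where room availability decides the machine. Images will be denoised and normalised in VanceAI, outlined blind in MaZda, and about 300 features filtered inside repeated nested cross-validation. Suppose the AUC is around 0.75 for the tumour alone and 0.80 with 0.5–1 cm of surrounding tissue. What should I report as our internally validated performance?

My first thought is the two scanners, because texture depends on each manufacturer's image processing, and normalising won't remove all of that. To manufacture a carrier signal, though, the machine would have to be associated with carrier status, as it might be if high-risk patients attended their own clinic. Yours are assigned by whichever room is free, so both groups should get a similar mix, and a chance imbalance large enough to produce these AUCs is unlikely. The remaining scanner variation may blur the signal somewhat, but that cost is already included in your held-out performance. It is part of working in a department with two machines.

Next, 300 features is a lot for 88 patients, but you filter them inside the nested cross-validation, so the patients used for scoring play no part in choosing them. That makes the outer-fold results the right ones to quote. With 50 carriers and 38 non-carriers, I'd expect a 95% interval of roughly 0.10 either side of each AUC. I'd therefore present both models and describe the gain from the surrounding tissue as suggestive.

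Report an internally validated AUC of about 0.75 for the tumour-only model and about 0.80 for the model including 0.5–1 cm of surrounding tissue, each averaged over the outer folds and repeats and given with its confidence interval.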